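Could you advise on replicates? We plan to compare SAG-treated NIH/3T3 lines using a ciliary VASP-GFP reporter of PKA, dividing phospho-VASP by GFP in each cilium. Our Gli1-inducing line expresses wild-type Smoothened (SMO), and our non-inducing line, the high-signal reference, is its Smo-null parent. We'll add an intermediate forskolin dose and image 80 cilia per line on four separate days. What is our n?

Uneven reporter expression is the common worry, and dividing by GFP deals with it.

Expecting a high signal from a transcriptionally silent line does resemble a risky inference, because a protein that fails one assay may still work in another. The SMO mutant W622A/R632A/R633A can suppress this reporter without inducing Gli1, for unknown reasons. Results vary between labs, so anyone using such a mutant should check both readouts.

That mismatch needs a SMO protein to be present, though, and your reference has none. It defines the signal without SMO, so go ahead as planned. Subtract local background in each channel, calculate the ratio for each cilium, and average within each line and day. Your n is four independent cultures per line. Compare those means, paired by day, expecting wild type to be lower.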